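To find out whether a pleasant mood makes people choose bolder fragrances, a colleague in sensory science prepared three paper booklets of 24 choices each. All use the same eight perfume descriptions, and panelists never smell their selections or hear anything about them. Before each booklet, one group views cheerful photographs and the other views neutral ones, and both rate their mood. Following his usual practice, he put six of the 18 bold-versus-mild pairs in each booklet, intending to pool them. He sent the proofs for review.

The booklets should be rearranged before printing. Move all 18 bold-versus-mild pairs into the first, keep only the fillers needed to disguise the question, and preregister that booklet's group contrast as the main test. The other pairs can go later, where their mood effects may look smaller than they would have at the start.

The trouble with equal allocation is that another slideshow can lift ratings again without restoring its influence on what people tick. If a fraction λ of that influence survives from one booklet to the next, pooling preserves R = (1 + λ + λ²)/3 of the initial difference. He should allow for losing roughly a third to a half. Since the panel size required grows as 1/R², that could mean recruiting two or three times as many people to make up for the page order.

The size of this loss is not well established. He can check it with a counterbalanced pilot, plotting the group difference in choices by booklet and item position. Steady mood ratings would not answer the question.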